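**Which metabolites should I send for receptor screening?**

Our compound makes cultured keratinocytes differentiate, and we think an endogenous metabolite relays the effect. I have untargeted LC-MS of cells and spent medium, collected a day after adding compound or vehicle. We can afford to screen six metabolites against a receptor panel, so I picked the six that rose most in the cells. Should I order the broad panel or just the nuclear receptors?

**Best answer**

Revisit your six first, because large increases may be unrelated to differentiation. Run a small targeted follow-up including a related compound that reaches the target without differentiating the cells. Rank highest the metabolites that only your active compound changes, whether up or down. A messenger can fall inside cells because they export it, so integrate every candidate in the raw medium files with no intensity threshold. Promote those rising there, but keep undetected ones, since medium dilutes them. Choose a panel once you know which candidates cause differentiation when added.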